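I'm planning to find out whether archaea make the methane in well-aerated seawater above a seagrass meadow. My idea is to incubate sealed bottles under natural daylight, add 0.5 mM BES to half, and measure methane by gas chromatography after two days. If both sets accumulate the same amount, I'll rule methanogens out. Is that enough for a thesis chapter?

Equal accumulation would not rule them out. In oxygenated mountain lake water, the same dose pushes net methane production up about a third of the time, even though BES does inhibit methanogens. Two opposing effects could therefore look like no effect. Whether seawater behaves this way is an open question, so test yours.

Start by replacing the two-day endpoint with a 96-hour series, sampled every 6–24 hours, because methane may decline before it climbs. Use triplicates with and without 0.5 mM BES, and collect water on several dates. Set up the same pairs in the dark, to check for light dependence, and in water passed through a 0.22 μm filter. A rise in that filtrate suggests a nonbiological reaction.

The most valuable addition is direct evidence of the organisms. Measure genes and transcripts of mcrA and methanogen 16S rRNA when you fill the bottles and again when you finish, as a final sample alone can miss early activity. You cannot turn these into a rate, so look for agreement with the gas data. Expression plus lower production under BES supports a role for methanogens. Production with no markers at either time directs you to another source.

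To pursue that source, run a bright treatment of 500 µmol m⁻² s⁻¹ alongside the dark and BES bottles, and compare methane carbon isotopes and community transcripts. Concentration alone will be ambiguous, because responses vary and light also slows methane oxidation. You have a lead when gas, isotopes and transcripts all depart from the control together.

For the chapter, report any increase under BES as stimulation, without converting it to a methanogen share. If you see a decrease or no difference, make no claim for or against methanogens until the marker results are in.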